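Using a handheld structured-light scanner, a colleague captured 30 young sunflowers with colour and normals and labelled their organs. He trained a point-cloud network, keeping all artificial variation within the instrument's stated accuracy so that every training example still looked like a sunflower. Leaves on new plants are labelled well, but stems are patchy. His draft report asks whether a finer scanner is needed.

Blaming the scanner could mistake overfitting for poor resolution. With so few plants, realistic noise may achieve almost nothing, while shape-destroying jitter can add roughly 15 points of stem F1, probably by shifting reliance towards colour and normals. At each training load, add unclipped Gaussian coordinate noise, trying standard deviations of 0, 2, 4, 8 and 12% of plant height, and more if scores keep rising. Preserve colours, labels, precomputed normals and evaluation clouds. Choose by validation stem F1, however ruined the sunflowers look. Evidence is limited, so confirm on untouched plants.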